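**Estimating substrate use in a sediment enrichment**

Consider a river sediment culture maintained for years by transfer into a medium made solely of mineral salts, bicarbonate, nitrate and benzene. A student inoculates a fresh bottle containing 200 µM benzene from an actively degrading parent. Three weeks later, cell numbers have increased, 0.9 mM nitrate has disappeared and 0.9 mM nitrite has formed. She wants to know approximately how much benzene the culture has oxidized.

First consider which donors are available. In heavily diluted cultures supplied with vitamins or other organic additives, community members that do not degrade benzene can generate considerable nitrite before degradation begins. This medium has no such additives, and years of transfers have removed the sediment's organic matter, so ordinary stoichiometry is appropriate. Nitrite also accounts for all the nitrate lost.

Each benzene yields 15 nitrite, or roughly 10 with growth. Dividing 900 µM by these values gives an estimate of 60–90 µM benzene oxidized.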